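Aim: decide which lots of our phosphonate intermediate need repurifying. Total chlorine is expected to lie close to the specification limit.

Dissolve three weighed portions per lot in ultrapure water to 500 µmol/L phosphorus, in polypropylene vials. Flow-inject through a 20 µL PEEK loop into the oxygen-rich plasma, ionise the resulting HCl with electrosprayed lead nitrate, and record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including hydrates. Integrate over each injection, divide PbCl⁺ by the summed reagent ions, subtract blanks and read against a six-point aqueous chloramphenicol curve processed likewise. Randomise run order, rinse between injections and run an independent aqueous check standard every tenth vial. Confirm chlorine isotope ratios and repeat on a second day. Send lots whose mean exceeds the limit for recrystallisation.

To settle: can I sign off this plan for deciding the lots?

The PbCl⁺ signal depends both on how much HCl leaves the plasma and on how efficiently the lead ions capture it. Your calibration assumes that both steps behave identically for dilute chloramphenicol and for a sample containing 500 µmol/L phosphorus.

The difference in chlorine compounds is not my main concern, because an oxygen-rich plasma should break both down to the same product. Isotope ratios help exclude an overlapping ion, provided lead's own isotopes are accounted for. Blanks and rinses cover background and carryover, and polypropylene and PEEK are sensible materials for these solutions.

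The phosphorus is harder to dismiss. The plasma should convert it into phosphoric and related acids, which arrive alongside HCl, presumably in large excess. These can react with the same lead reagent ions to form phosphate complexes, and may also displace chloride from PbCl⁺. Dividing by the summed reagent ions could compensate for simple depletion or spray drift, but only if numerator and denominator change proportionally. The reagent ions need not react equally with either acid, and the phosphate products are absent from your sum. Chlorine could therefore read low through suppression, or high through overcorrection. Your aqueous check standard contains no phosphorus, so it would pass either way. The isotope ratios would remain correct, and the second day would repeat the bias. With lots close to the limit, even a small error could reverse a decision.

I would sign off after one change, which is to quantify by standard additions. Spike aliquots of each lot with chloramphenicol at several levels around the specification, holding phosphorus at 500 µmol/L, and use the blank-corrected intercept after confirming linearity. If those slopes match the aqueous slope closely enough to leave your decisions unchanged, the simpler curve will serve for later lots. I am confident that the present checks cannot detect this bias, but unsure whether your normalisation already removes most of it.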